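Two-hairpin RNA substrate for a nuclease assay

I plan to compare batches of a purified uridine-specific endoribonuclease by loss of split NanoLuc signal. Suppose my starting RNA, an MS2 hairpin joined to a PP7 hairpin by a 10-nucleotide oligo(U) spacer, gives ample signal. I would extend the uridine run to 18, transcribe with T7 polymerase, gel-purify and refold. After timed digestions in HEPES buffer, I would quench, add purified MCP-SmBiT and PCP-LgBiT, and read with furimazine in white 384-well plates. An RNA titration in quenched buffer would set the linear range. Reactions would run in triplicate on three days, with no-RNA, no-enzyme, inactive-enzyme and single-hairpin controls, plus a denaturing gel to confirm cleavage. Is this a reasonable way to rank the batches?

A misleading ranking would require something other than spacer cleavage to lower the light output unequally between batches. The substrate is the first candidate, because a stable hairpin followed by a uridine run resembles a T7 terminator, and long runs also encourage slippage. Extending the spacer could therefore reduce the full-length yield and broaden its length distribution. However, terminated transcripts lack the second hairpin and should separate readily during gel purification. Modest variation in spacer length would affect every batch equally when they share the same RNA.

The longer spacer might also weaken complementation by holding the luciferase fragments farther apart. Oligo(U) is flexible and stacks poorly, so eight extra residues should reduce their effective local concentration only moderately. The starting signal is ample, and the titration would expose a serious loss, whether from distance or misfolding. Because it uses quenched buffer, the titration would also reveal interference from the quench, or excess RNA separating the two fusion proteins onto different molecules.

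The enzyme could suppress signal by binding RNA without cutting it, but the inactive enzyme and denaturing gel address that possibility. The coat proteins cannot shield the substrate during digestion because they are added afterwards. Cutting at uridines within the hairpins would still reflect the intended activity, and the exposed spacer should be the preferred target anyway.

The hardest problem to see would be a contaminating ribonuclease in one batch, since a separately purified inactive enzyme cannot exclude it. To reorder the batches, though, it would have to rival a purified enzyme acting on a highly favourable substrate. Nothing stated suggests such contamination, and substantial nonspecific digestion would probably alter the gel pattern.

None of these risks is strong enough to justify a change, and the likeliest nuisance is a lower transcription yield. It is reasonable to go ahead as planned, with fairly high confidence that signal loss within the established linear range will rank the batches by cleavage activity.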